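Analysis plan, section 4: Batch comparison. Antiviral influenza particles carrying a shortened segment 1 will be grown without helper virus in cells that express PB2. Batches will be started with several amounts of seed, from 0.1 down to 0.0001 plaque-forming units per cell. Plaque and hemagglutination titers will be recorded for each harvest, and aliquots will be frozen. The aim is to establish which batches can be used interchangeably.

Equal titers will not establish equivalence. Because the cells supply PB2, particles lacking the shortened segment should still grow and count in both assays, without interfering. They probably accumulate at very low seeding, which can weaken suppression more than tenfold at normal titers. We will therefore divide deletion-junction RT-qPCR copies in released particles by the mean of segments 5 and 8, treating a falling ratio as suspected loss. Equivalence will rest on replicated suppression of infectious virus release in cells without PB2, challenged at 0.01 plaque-forming units per cell.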